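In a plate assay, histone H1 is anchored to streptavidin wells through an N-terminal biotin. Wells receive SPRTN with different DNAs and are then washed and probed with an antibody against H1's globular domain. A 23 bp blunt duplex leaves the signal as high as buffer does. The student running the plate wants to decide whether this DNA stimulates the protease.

A protein that loses only the end of its tail retains nearly all its mass and most of its epitopes.

**Question 1. Does the steady signal show that the duplex is inactive?**

No. Short blunt duplexes mainly make SPRTN release about 2 kDa from H1's C-terminus. The globular domain stays anchored, so clipped and intact molecules both bind the antibody.

**Question 2. How should the assay be rebuilt?**

Attach one dye to a cysteine at H1's very C-terminus and wash away free dye. At successive times, measure fluorescence both in the liquid and on the well. The liquid, formerly discarded, holds the peptide. Release above no-DNA and no-enzyme controls, matched by falling bound fluorescence, indicates activation.

**Question 3. What would make that conclusion secure?**

Run the liquid on a Tris-Tricine gel, retain the front, and scan it unstained to distinguish a small peptide from detached whole H1. Use catalytically inactive SPRTN to check for contaminating proteases, and purify the duplex to remove single strands. Restrict the conclusion to the DNA length, topology and salt tested.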